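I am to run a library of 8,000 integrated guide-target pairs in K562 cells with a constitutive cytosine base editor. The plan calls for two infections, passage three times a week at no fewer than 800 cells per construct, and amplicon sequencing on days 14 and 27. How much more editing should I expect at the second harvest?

The usual fear is losing guides by chance during passage, but 800 cells per construct should keep that small. What interests me more is that the cells must keep dividing while making something that may harm them. Whenever a population carries a cost, members that avoid it leave more descendants, however large the population is.

Bacteria stripped of a mutation needed to use a nutrient offer a precedent. If they are grown beforehand in a supplemented medium containing that nutrient, compensating mutants probably multiply, and the mutation then looks unnecessary.

My counterparts to those mutants would be cells with little editor activity, which could dilute the edited cells without a single edit being reversed. Toxicity isn't proven, but in K562 editing can drop and replicates diverge from around three weeks. So day 27 may well give less editing than day 14, and treating it as the completed reaction would undersell the guides.

I'll build the measurement around days 10, 14 and 17, adding days 3, 6, 21 and 27 to see the whole curve. For each day I'll plot mean C-to-T editing at protospacer positions 4–8 and compare replicates. Then I'll pool reads, separately for each infection, over consecutive days that agree near the maximum, leaving out any later decline.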